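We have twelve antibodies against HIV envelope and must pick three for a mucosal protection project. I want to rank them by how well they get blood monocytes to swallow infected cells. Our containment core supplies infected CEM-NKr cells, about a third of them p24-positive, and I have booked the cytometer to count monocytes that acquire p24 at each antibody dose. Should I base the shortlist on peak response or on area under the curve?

Change the targets before choosing either score. CEM-NKr cells can leave even active antibodies at background, probably because they are too large for monocytes to enclose, so you could end up ranking noise. Ask the core for activated, infected primary CD4+ T cells, which are smaller. Having 10–40% p24-positive is enough. At each dose, subtract the percentage of p24-positive monocytes obtained with matched irrelevant antibody, then rank by area under that curve. Results differ between labs, so first run a known active antibody on both targets side by side.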